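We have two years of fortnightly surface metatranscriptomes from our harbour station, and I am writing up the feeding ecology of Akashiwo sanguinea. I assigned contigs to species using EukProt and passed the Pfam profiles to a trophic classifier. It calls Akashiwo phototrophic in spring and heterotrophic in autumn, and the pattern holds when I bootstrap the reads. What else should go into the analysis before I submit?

Repeat the binning with another database first, because your autumn switch could depend on EukProt. Genes missing from its reference look unexpressed, and every bootstrap inherits those omissions.

Check that your alternative, perhaps PhyloDB, covers Akashiwo, adding transcriptomes if needed. Agreement means less if both databases use the same sources. Search each separately with identical settings; best hits above 90% identity are a reasonable, unvalidated start. Prepare the profiles with the model's features, zeros for absences and its training scaler, and classify only those passing its completeness rule. Then plot each database's monthly majority calls together, marking months with too little data.

Next, total each bin's transcripts per million by KEGG pathway. Do photosynthesis and carbon fixation fall in autumn relative to digestion, fatty acid degradation and autophagy? Check this, and known biology, even where calls agree.

If only EukProt gives the switch, describe it as unresolved and compare the bins' contigs and features. If both give it and the pathways fit, report a predicted shift. Catabolism only hints at feeding, so confirmation needs ingestion measurements.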